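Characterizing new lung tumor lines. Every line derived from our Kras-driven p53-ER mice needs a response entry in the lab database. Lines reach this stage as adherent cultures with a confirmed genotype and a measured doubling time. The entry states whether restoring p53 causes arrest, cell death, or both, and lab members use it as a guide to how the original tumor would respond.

1. Seed each line both in Matrigel and medium (3:2, mixed cold and set at 37°C) and on plastic. Base the death entry on the gels. This matters most, because monolayers can show arrest alone when tumors would also undergo apoptosis.
2. Wait 48 hours so that colonies form, then dose daily with 100 nM 4-hydroxytamoxifen or vehicle. Include a fusion-free line to detect drug toxicity.
3. After 72 hours of treatment, apply calcein AM and ethidium homodimer without extracting cells, which risks losing dead ones. Record dead / (live + dead) through several optical sections.
4. Stain additional wells for cleaved caspase-3 and for incorporated BrdU, since apoptosis and arrest can coexist.
5. Enter "apoptosis" when dead fraction and caspase both exceed the matching vehicle. Discount death restricted to the middle of large colonies, as it can be spontaneous.
6. Log each format separately and check whether they differ. Experience elsewhere is inconsistent, so the pattern may not hold for your line. Verify against tumor TUNEL and Ki67 when tissue is available.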